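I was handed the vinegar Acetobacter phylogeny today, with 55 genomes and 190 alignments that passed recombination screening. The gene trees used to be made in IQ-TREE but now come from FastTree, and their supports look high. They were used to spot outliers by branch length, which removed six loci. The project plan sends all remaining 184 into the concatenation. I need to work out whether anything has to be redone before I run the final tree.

Does the change of program matter here? It would if I were choosing loci by mean support, because FastTree's values run higher than IQ-TREE's SH-aLRT values and an inherited cutoff could let nearly everything through. But our outliers were judged by branch length, and every remaining locus goes in. The supports decide nothing, so I have no cutoff to recalibrate and no reason to rescore. I will concatenate the 184 loci as planned and run IQ-TREE with model selection and several independent searches.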